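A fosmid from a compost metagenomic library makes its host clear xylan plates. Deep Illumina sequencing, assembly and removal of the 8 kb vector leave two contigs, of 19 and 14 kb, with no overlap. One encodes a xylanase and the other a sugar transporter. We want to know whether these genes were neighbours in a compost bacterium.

Ligation can close one fragment with one vector, or two unrelated fragments alternating with two vectors. Here those circles measure 33 + 8 = 41 kb and 33 + 16 = 49 kb. Lambda packages roughly 38 to 52 kb, admitting both. Short-read assembly then merges identical backbones, and trimming deletes them, so a two-insert circle looks like one insert with a gap.

Linkage therefore requires further evidence. Assemble the circle from long reads, retaining vector and requiring reads across each whole backbone into unique flanks. A vector-free join supports linkage. Vector at both joins means the genes could come from different organisms.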